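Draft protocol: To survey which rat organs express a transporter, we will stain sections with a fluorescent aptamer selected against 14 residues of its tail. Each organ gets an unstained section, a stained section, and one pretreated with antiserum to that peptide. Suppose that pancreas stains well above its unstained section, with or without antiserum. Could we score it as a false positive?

Comments: Autofluorescence is the obvious concern, but the unstained section accounts for it. The weaker link is using one binder to deny another its site. That works only where their footprints overlap, and an immune response may favour just part of an antigen. Since an epitope can be seven or eight residues long, your antibodies could occupy one half of the tail while the aptamer binds the other. You would then strike a real site of expression from the survey.

Staining that survives even a polyclonal block is not, by itself, off-target. Leave pancreas unresolved and add these steps.

1. Capture the antibodies on protein A beads, load half with 3 µM peptide for an hour, and wash.
2. Give both halves 1 µM aptamer for an hour, wash, elute and compare by real-time PCR. Peptide-dependent enrichment supports a second epitope.
3. Stain pancreas with 250 nM aptamer premixed with a 50-fold excess of recombinant tail domain. Specific signal should fall, while an unrelated aptamer's should hold.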